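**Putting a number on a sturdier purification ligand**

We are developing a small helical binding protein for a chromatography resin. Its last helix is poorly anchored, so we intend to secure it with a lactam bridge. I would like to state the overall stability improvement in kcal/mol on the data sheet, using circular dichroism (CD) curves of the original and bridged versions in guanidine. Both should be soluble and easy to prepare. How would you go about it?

Unless independent core and helix probes confirm that both versions unfold in two states in guanidine, I would measure amide hydrogen exchange alongside CD.

My reason comes from insulin glargine. When a diselenide secures its labile helix, the two-state CD fit forecasts about a fivefold drop in core exchange rate, but the most protected amide changes very little. The fit may mistake a helix's gain for the whole protein's, or partial openings may let exchange bypass a real gain. Whether your lactam behaves similarly is unknown, and this workflow has not been validated for it.

1. Choose one buffer, pH and temperature for all four measurements, at concentrations that keep dimers scarce. Take the most care here, since differing conditions can themselves shift stability.
2. Fit the CD curves and calculate ΔΔG as the bridged unfolding energy minus the original. The expected protection ratio is exp(ΔΔG/RT), with RT about 0.59 kcal/mol at 25°C.
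3. Move each protein into deuterated buffer and collect an NMR time series. Fit exponential decays for the most protected core amides, comparing the same residues in each.
4. Divide the original's rate by the bridged version's rate to get the measured protection ratio. RT times its natural logarithm is your second energy estimate.
5. Compare the ratios. If they agree within uncertainty, use the CD energy. A much lower measured ratio tells you only that the techniques conflict, so neither value should yet be advertised as overall stabilization.
6. If the sheet must carry one value, repeat exchange with guanidine added up to where unfolding starts. Track dimers and establish that exchange is EX2, so that rates reflect opening equilibria. Choose CD if the ratio moves up toward the expected one. Choose exchange only if it stays around one even at the onset of unfolding.

While any conflict remains, print both values with their methods and conditions.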